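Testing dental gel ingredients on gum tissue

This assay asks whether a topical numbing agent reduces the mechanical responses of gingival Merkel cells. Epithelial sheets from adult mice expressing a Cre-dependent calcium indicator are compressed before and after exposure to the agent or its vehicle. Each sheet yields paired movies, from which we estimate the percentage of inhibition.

Use VGLUT3-Cre with GCaMP6f, verify it against keratin 8 (K8), and score only individual cells within clusters.

1. Do not substitute Atoh1-CreERT2 unchecked. Its oral label can lie largely in non-Merkel cells that are themselves sensitive to compression, so a drug acting on them could look like a Merkel cell inhibitor.
2. Immunostain gingiva from every new cross, and calculate specificity as cells positive for both GFP and K8 divided by GFP-positive cells. Accept any driver scoring close to one, since the Atoh1 evidence is slim and may not apply to other alleles or schedules.
3. Select clusters before dosing. Even with VGLUT3-Cre, expect roughly four in five scattered gingival cells to lack K8.
4. Trace each 9–12 µm cell body separately, because larger outlines admit neighboring signals. Express responses as (F − F0)/F0, where F0 is resting fluorescence.
5. For initial responders, calculate inhibition as 100 × (1 − response after/response before). Compare with vehicle to account for rundown.
6. Finish with washout and 75 mM KCl, so that dead cells are not scored as inhibited.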